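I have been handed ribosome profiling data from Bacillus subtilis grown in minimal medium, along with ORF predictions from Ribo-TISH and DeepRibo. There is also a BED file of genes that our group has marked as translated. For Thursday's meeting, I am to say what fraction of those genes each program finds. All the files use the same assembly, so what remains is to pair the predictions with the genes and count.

First I need to define "finds". In bacteria, Ribo-TISH mostly reports short pieces inside genes. Any in-frame piece ends at its gene's stop, so pairing by stop codon would credit scraps as whole genes. I will require one same-strand prediction to cover 70% of the gene, and the gene to cover 70% of that prediction:

`bedtools intersect -u -s -f 0.7 -r -a translated.bed -b calls.bed | wc -l`

I will divide by the number of translated genes, then repeat at 0.01 and 0.9. A steep fall would suggest truncation, which I can confirm in the browser.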